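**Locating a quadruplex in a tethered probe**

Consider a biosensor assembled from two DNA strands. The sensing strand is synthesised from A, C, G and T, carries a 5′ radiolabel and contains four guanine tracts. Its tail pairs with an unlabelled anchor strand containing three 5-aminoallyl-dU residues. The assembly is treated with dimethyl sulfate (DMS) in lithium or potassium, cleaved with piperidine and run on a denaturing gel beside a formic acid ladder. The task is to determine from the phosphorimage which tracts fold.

Begin by asking which strand produces the image. When the labelled strand contains aminoallyl-dU, limited observations indicate that this residue gives bands in both reactions, and it must be counted to keep the numbering correct. Here the modified residues all lie in the anchor. Its fragments carry no label and separate from the sensing strand on denaturation, so the conventional reading applies.

Read the ladder as A+G and the DMS lanes as G, with gaps at C and T. A cut destroying residue n leaves a labelled fragment of n−1 nucleotides. Fix the register at a recognisable guanine tract, because very short products may be lost, and confirm that the resolved ladder has one band per purine.

Next, subtract background and express each guanine band as a fraction of its lane's total signal. Protection equals 1 − (potassium intensity/lithium intensity). Values approaching one across a tract support its participation in a quadruplex, whereas values near zero mean that potassium has not changed its accessibility.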